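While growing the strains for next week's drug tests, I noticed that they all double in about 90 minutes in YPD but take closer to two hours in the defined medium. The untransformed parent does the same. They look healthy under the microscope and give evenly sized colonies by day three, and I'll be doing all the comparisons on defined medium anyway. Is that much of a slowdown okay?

Yes, that is normal. About 90 minutes in YPD and two hours in defined medium are typical for healthy budding yeast, which have to make more of their own building blocks without yeast extract and peptone. The parent slows equally, so there is no reason to suspect your constructs.

Just plan next week's timings around the slower rate. Grow the precultures in the same defined medium, dilute to an OD600 of about 0.1, and allow four to five hours to reach 0.4 to 0.5, or a little longer from a saturated overnight culture. If your drug exposure times come from a YPD protocol, lengthen them by about a third to cover the same number of generations.

Express each strain's growth relative to its own vehicle control, and go ahead as planned.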